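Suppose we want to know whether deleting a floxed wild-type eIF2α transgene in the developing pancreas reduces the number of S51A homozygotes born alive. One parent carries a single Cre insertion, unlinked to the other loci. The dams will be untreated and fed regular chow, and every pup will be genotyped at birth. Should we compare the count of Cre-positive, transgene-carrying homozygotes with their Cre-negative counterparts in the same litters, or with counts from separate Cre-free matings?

Cre passes to half the embryos, so each class begins with the same expected number, N. If their chances of live birth are p with Cre and q without, the expected counts are Np and Nq. Their ratio estimates p/q. Separate matings need not share N.

The reference, q, must also be sound. Rescued homozygotes fail under acute ER stress from tunicamycin, but these pregnancies involve no challenge, and this line's rescued homozygotes are adequate birth-rate controls. Use the same litters, and compare the counts against 1:1 with a binomial test.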